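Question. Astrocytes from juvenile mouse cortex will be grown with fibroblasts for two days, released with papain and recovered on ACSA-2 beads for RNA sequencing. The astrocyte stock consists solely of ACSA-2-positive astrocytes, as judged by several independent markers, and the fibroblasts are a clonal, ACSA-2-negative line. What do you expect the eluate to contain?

Model answer. One antibody defines the sample, which can mislead when another cell type bears its target. Antibody against Ly6G, used to remove neutrophils, can also cost an inflamed mouse lung its eosinophils, probably because many display Ly6G too.

That error requires a second binding population. Fresh four-week forebrain apparently supplies one: O4-positive oligodendroglia can form a third of an ACSA-2 eluate, probably by sharing the antigen, and need removing beforehand with anti-O4 beads. This dish, however, holds only verified astrocytes and fibroblasts that the antibody doesn't recognise.

I therefore expect highly enriched astrocytes, and an O4 step would have nothing to remove. I would label directly with 10 µL of ACSA-2 beads in 100 µL for 15 minutes in the cold, wash, select over two columns and lyse the eluted cells.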